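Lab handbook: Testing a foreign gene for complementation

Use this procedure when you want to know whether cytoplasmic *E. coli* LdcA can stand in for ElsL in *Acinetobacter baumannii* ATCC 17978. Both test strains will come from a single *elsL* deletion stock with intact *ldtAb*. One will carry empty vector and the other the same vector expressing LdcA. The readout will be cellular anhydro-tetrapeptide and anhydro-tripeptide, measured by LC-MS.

Read this comparison directly as a test of cytoplasmic trimming. High anhydro-tetrapeptide is ambiguous when a mutant's defect is unknown, because losing the transpeptidase LdtAb raises it just as losing ElsL does. Here both strains keep LdtAb and differ only in a known cytoplasmic carboxypeptidase, so you need no precursor search or wall profile to identify the reaction.

1. Grow both strains in LB at 37°C with identical selection and induction, so that LdcA is the only variable.
2. Include wild type with empty vector, because it shows what full rescue should look like.
3. Harvest independent cultures at the same log-phase density and wash the cells, since fragments in the medium would blur the cellular measurement.
4. Extract and run the samples together, normalizing to biomass so that peak areas are comparable.
5. Compare anhydro-tetrapeptide first. It is undetectable in wild type, whereas some anhydro-tripeptide remains even without ElsL.

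If LdcA brings anhydro-tetrapeptide down toward the wild-type level, conclude that it replaces the trimming activity of ElsL.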